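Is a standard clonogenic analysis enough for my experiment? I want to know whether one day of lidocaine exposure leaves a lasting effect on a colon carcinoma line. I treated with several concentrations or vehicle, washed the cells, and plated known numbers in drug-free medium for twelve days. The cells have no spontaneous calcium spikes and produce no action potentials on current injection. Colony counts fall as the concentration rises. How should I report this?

Most people would start by calculating surviving fractions against vehicle, and that is right here. Count colonies of at least 50 cells, and divide vehicle colonies by vehicle cells seeded to get plating efficiency. Then calculate, for each concentration:

Surviving fraction = colonies / (cells seeded × plating efficiency).

Plot this against concentration, with uncertainty from independent experiments.

Washing out a sodium channel blocker can mislead when the cells are excitable. Such cells may compensate for being silenced and become hyperactive on release, so testing their need for firing means keeping them blocked throughout the assay. Yours do not fire, even when you inject current. There was no firing to silence, so that rebound is not expected and you need no additional arms to exclude it.

Your design also matches your question, which concerns the aftermath of a brief exposure. Report that one day of lidocaine reduces subsequent colony formation in a concentration-dependent way. The counts alone do not identify which of the drug's targets is responsible.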